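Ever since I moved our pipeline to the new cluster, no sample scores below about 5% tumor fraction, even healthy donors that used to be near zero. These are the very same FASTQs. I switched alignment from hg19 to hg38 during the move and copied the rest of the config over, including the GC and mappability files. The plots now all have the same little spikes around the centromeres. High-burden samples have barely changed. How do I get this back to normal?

The cause is almost certainly the hg19 GC and mappability files being applied to hg38 alignments. The bins no longer describe the same sequence, so the correction introduces the same false gains and losses into every sample. The caller reads those as a few percent tumor, while real signal swamps them in high-burden samples. The centromere spikes suggest that the mask is still hg19 too.

Assuming you're using ichorCNA, change these together:

- Use the hg38 GC and mappability files in inst/extdata, at the same bin size as your read counts, such as gc_hg38_1000kb.wig and map_hg38_1000kb.wig.
- Switch to the GRCh38 centromere file, and replace any blacklist or other coordinate-based file.
- Replace the panel of normals. The bundled hg38 panel will do for a first test, but one rebuilt from your own donors with the corrected files is better.
- Set genomeBuild to hg38, and make sure genomeStyle and the chromosome lists suit your naming, with UCSC for the chr prefix.

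You shouldn't need to realign. Test three or four healthy donors that aren't in the panel, plus one low and one high positive. The spikes should vanish and the donors return to near zero, after which you can rerun everything processed since the move. Check the log for the paths actually loaded, and use a fresh output directory so that old intermediates aren't reused.

If a floor remains, check that read counting still uses your mapping quality filter, typically 20, and that duplicates are handled as before. Then check the reference, because hg38 with alternate contigs loses usable coverage in some regions unless alignment is alt-aware. Realigning to the no-alt analysis set fixes that.

As a fallback, run the complete hg19 setup on the new cluster. If that reproduces your old values, the problem is still in the hg38 resources, and you have a working pipeline meanwhile. If it doesn't, compare software versions and defaults.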